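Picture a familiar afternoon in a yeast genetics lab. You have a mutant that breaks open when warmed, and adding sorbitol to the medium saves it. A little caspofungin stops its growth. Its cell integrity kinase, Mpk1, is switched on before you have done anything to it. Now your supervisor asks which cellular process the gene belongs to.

Most of you would say wall construction. But a sound tire also bursts if you overinflate it. Trapped glycerol raises turgor, and the cell reinforces its wall. Heat adds strain, sorbitol eases it, and caspofungin blocks the reinforcement. So time the lysis in Zymolyase against wild type, measure the glycerol inside unstressed cells, and block its synthesis by knocking out both GPD1 and GPD2. If digestion is slow, glycerol is high and the symptoms lift, blame pressure. If digestion is quick, glycerol is ordinary and the symptoms stay, blame the wall. Insist that all three agree.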